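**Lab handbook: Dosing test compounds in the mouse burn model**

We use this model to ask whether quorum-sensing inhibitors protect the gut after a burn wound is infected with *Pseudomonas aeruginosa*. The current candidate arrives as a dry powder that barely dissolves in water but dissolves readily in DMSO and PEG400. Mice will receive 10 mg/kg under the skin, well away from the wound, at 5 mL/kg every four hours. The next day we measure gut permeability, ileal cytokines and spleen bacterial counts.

Choose the vehicle for biological inactivity first and solubility second.

1. **Leave out DMSO and PEG400.** PEG400 stops *P. aeruginosa* growing at ordinary formulation strengths of about 35–40%, and even 5% DMSO slows it. Injected far from the wound, 5% DMSO/40% PEG400 can still lower spleen counts and inflammation, and may roughly halve gut permeability. A matched vehicle group cannot recover a drug effect when little disease remains to treat.
2. **Calculate the concentration you need.** Divide dose by dosing volume: 10 mg/kg ÷ 5 mL/kg = 2 mg/mL.
3. **Try a cyclodextrin.** Dissolve sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v. Add the dry compound, so that no stock solvent carries over, and stir or sonicate. Check pH and tonicity, sterile-filter once clear, and assay concentration and stability to confirm the dose.
4. **If that fails, try a suspension or oil.** Options are carboxymethylcellulose, hydroxypropylmethylcellulose, and corn, sesame or cottonseed oil. Never give these intravenously, because they can block vessels.
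5. **Run growth curves with the challenge strain.** Compare each excipient, the complete vehicle and medium alone, keeping nutrients equal. Watch for slowing as well as arrest, since either can hide an antivirulence effect.
6. **Pilot the vehicle in infected mice.** Compare it with equal-volume saline using the intended route, schedule and readouts. Healthy mice cannot reveal masking. Accept it only if any shift is small beside the expected drug effect.
7. **Keep saline and vehicle controls in the main study.** Together they show what the vehicle contributes. If DMSO or PEG is unavoidable, minimize cumulative exposure and size groups for the smaller treatment window.

The animal evidence is limited to the combined solvents, given frequently in one model. Sparser dosing may interfere less, and the alternatives are not proven inert, so steps 5 and 6 apply to every vehicle.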